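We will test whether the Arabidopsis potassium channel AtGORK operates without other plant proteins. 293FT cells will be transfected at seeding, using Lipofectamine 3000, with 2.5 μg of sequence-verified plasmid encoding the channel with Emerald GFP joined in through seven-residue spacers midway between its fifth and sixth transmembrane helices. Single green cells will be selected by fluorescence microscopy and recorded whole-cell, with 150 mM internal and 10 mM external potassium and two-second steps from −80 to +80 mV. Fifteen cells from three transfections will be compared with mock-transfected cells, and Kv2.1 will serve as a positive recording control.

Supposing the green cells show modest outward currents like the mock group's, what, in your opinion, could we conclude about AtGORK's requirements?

A negative result speaks to AtGORK's requirements only if the expressed protein could otherwise conduct. Lipofectamine and transfection at seeding can stress cells, but healthy Kv2.1 recordings would largely dismiss that concern. The solutions put the potassium reversal potential near −70 mV, and two-second steps to +80 mV provide ample driving force and activation time. Native 293FT currents would hide only weak activity.

The label is much more consequential. In this Shaker-type channel, the stretch between the fifth and sixth helices forms the turret, pore helix and selectivity filter. An insertion midway places roughly 27 kDa of GFP in or beside the structure that conducts potassium, in all four subunits. Some outer turret positions tolerate insertions, but seven-residue spacers are unlikely to preserve the precise packing needed near the middle of this loop. The fusion will probably fail to conduct, assemble or leave the endoplasmic reticulum.

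None of the checks detects this. Sequencing confirms the intended design, fluorescence shows that GFP folded somewhere in the cell, and Kv2.1 validates the recording method.

Mock-like currents would therefore show only that this fusion gives no detectable current, most likely because the tag disrupted its pore. They would not show that AtGORK needs other plant proteins. The experiment should use untagged AtGORK with separately expressed GFP, or a cytoplasmic terminal fusion checked against it. Slowly activating outward currents would then show that no plant partner is essential, while continued silence would warrant checking surface delivery before testing candidate partners.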